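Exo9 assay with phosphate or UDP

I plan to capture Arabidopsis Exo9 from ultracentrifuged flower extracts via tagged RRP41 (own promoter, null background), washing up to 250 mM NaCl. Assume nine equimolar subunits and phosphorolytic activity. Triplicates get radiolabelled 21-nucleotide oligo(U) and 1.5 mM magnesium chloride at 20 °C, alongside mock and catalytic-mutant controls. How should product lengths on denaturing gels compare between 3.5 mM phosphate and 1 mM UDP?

The direction of the reaction depends on what reaches the RRP41 active site. Phosphate attacks the RNA's terminal linkage, releasing UDP and leaving a chain one residue shorter. The reaction is readily reversible, so UDP can instead donate UMP to the 3′ hydroxyl and release phosphate. Ultracentrifugation removes ribosomes and debris, and capture and washing leave the extract's phosphate and nucleotides behind, so your additions should set the direction.

The first thing I would consider is phosphate appearing in the UDP tubes, either from the stock or from extension itself. A few percent hydrolysis would supply only tens of micromolar, and extending trace RNA should add little more. It would need to become comparable to the UDP to oppose net growth, so it should at most cause slight trimming. UDP also binds magnesium, but 1.5 mM total against 1 mM UDP leaves a useful amount free. In the phosphate tubes, the UDP released from trace oligo(U) is far too dilute to drive much resynthesis.

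The labelled RNA could also be consumed by a co-purifying enzyme. A hydrolytic nuclease could eat the extended products, or organellar polynucleotide phosphorylase could mimic both reactions. After those washes neither is likely to dominate, and your mock and catalytic mutant would reveal them. On the gel, a 5′ label stays with the chain in both directions, while a 3′ label would leave as UDP at the first cleavage, so I am assuming the former.

Expect products shorter than 21 nucleotides with 3.5 mM phosphate, and a ladder or smear longer than 21 nucleotides with 1 mM UDP. Trimming will probably stall at short oligomers that can no longer reach the buried active site, and tail lengths will depend on time and enzyme amount. The mock and mutant should stay essentially at 21 nucleotides in both conditions.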